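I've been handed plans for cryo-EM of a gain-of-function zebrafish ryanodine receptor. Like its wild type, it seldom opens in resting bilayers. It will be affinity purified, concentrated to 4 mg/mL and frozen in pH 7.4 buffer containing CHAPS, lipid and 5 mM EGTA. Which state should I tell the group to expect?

Stray calcium is the obvious worry, but that much EGTA will mop it up. What remains is that my forecast would assume an abundant additive does nothing, when its small effects can become decisive alongside a second disturbance. Saline, for example, leaves lipid vesicles sealed, yet lets otherwise nearly harmless gold nanoparticles make them leak, possibly by stiffening the membrane.

CHAPS could be my salt and the mutation my particles, so answering "closed" might badly underestimate opening.

In mammalian receptors, this preparation can open most of a sensitized mutant's channels while sparing wild type, with detergent the likely cause. I can only suspect the same in fish. Before predicting, I'll compare both channels in bilayers with 2 mM ATP and 40 nM free calcium. If the mutant is far more active, I'll warn of a possible open majority, then test that with pilot grids alongside identically handled wild type.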